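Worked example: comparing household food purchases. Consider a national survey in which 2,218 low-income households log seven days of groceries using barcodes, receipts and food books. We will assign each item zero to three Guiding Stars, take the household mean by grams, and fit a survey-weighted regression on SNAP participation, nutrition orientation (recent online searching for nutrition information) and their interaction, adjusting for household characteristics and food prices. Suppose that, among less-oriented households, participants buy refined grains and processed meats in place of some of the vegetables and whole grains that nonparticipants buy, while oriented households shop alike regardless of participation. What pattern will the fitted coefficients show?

It helps to write out what each coefficient compares. With nonparticipants and less-oriented households as your reference categories, the SNAP coefficient is the participation gap among less-oriented households. The orientation coefficient is the orientation gap among nonparticipants, and the interaction is how much the participation gap changes among oriented households.

The main thing I would question is whether a coarse, gram-weighted score can register the substitution you describe. Four rating levels miss differences between foods with the same rating, and heavy items such as drinks can dominate the denominator. Here, though, vegetables and whole grains generally earn two or three stars, while processed meats and refined grains generally earn none or one, so the swap crosses much of the scale. As a rough illustration, moving 5% of basket weight down two stars lowers the mean by 0.1. Heavy purchases common to both groups would dilute that gap without reversing it. Cancelling it would require an offsetting improvement elsewhere in participants' baskets, which your scenario does not include. Another reasonable nutrition index would rank these foods the same way, and oriented households that shop alike will score alike on any of them.

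You should therefore see a negative SNAP coefficient and a positive interaction of about the same size, so that their sum, the SNAP gap among oriented households, is near zero. For example, −0.10 and +0.10 would fit. Estimate that sum directly with its own interval. The orientation coefficient is not fixed by your assumptions, and will be positive only if oriented nonparticipants buy better-rated food than less-oriented nonparticipants. Statistical significance will depend on how much food is swapped and on the subgroup sizes, and the pattern describes an adjusted association with participation.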